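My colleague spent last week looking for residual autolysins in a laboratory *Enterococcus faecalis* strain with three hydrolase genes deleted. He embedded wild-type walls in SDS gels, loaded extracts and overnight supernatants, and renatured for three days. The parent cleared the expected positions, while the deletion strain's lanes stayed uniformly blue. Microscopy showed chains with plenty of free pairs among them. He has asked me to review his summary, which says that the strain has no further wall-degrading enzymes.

Those free pairs suggest that something still splits septa. His gels could miss it, probably because densely cross-linked walls stay in place after a few cuts. I would rerun the samples on autoclaved exponential-phase cells of the loosely cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant in his own background, since foreign walls may digest poorly. He needs both untreated and acid-stripped portions, as stripping can erase or strengthen activity. The approach has narrow support, making matched parental-cell gels an important control. Even another blank would justify only the words "none detected".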